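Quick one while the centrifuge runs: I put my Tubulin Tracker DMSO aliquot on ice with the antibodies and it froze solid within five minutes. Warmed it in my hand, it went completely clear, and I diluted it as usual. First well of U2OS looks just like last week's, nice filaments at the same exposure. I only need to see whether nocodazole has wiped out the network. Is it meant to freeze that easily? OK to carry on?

Yes, that's normal, so carry on. DMSO freezes at about 18.5 °C, so a small aliquot solidifies quickly on ice. It thawed clear and your first well matches last week's, so the probe is working. Image the nocodazole and vehicle wells at the same exposure, and expect a dim, diffuse signal with perhaps a few resistant filaments. Keep nocodazole in the staining and wash solutions for the treated wells, because microtubules regrow within minutes of washout. Next time, just keep the working aliquot at room temperature in the dark.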